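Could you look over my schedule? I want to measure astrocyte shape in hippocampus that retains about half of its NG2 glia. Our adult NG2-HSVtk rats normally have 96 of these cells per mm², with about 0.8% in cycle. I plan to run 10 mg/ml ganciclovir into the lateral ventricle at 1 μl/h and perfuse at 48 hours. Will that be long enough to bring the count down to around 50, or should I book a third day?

Two days will probably take you far past your target. Your pump delivers 10 × 1 × 24 = 240 μg daily. At that dose, expect about 96 × 0.15, or 14 cells per mm², after one day, and fewer than one after two.

The 0.8% describes undisturbed tissue. Once dividing cells die, their neighbors divide to replace them and become vulnerable to the drug that is still arriving. This appears to draw in nearly everything within two days, so do not adjust the forecast upward for slow resting turnover.

To retain half, pilot lower concentrations and sample early, starting within the first day. Timing remains critical, because even 0.5 mg/ml can leave almost nothing after a week.

Count NG2/Olig2 double-positive cells in each hemisphere separately, and give BrdU during infusion to check recruitment. Findings vary among labs, so let your pilot set the final schedule. Include drug-treated wild types, and assess inflammation and neuronal survival, since secondary damage could itself change astrocyte shape.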